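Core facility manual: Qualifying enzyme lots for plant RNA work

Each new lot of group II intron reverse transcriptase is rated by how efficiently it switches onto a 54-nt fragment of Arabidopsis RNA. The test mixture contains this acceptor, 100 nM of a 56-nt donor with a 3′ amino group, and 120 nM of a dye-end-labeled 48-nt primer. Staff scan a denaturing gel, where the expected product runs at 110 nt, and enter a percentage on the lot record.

The donor, acceptor and primer are all close in length, so three different products crowd together. The intended cDNA is 110 nt, two donor copies make 112 nt, and surplus primer starting directly at a donor's end makes about 104 nt. The amino group does not stop the enzyme from entering another donor, at its end or internally. Credit a lot only with the share of signal that sequencing assigns to acceptor switching.

1. Load no-acceptor and primer-plus-acceptor controls beside the test, and examine the 110-nt area closely. Check annealing on a native gel to reveal free primer. Adding donor should reduce free primer, but also supplies more competing targets.
2. Record U from the 56-nt band and the non-templated additions just above it. Omit primer and partial copies, which never finished the donor.
3. Split all higher signal into size regions and record each intensity, I. Do not divide by length, because each molecule has one dye.
4. Cut out and sequence every region. Use amplification that works without the plant sequence, or side products will be missed. Roughly 100 independent reads per region give a precision of about ten percentage points.
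5. Determine c, the proportion of reads that open with a correctly primed, finished donor copy. Determine a, the proportion of all reads in which such a copy leads into acceptor. Accept a few added junction nucleotides, usually A. Count molecules once, and note whether acceptor after a second donor qualifies, so that lots are scored alike.
6. Enter 100 × Σ(I × a) / [U + Σ(I × c)]. This keeps donor-to-donor jumps out of the numerator and direct starts out of both terms.
7. Compare the inferred donor-derived signal with the no-acceptor lane, because the formula is unvalidated and cloning or amplification can bias reads. Expect only a loose match, since templates compete for enzyme.
8. If sequencing is unavailable, label the longer-product fraction an upper bound and any control-subtracted figure approximate. No general correction factor is known.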